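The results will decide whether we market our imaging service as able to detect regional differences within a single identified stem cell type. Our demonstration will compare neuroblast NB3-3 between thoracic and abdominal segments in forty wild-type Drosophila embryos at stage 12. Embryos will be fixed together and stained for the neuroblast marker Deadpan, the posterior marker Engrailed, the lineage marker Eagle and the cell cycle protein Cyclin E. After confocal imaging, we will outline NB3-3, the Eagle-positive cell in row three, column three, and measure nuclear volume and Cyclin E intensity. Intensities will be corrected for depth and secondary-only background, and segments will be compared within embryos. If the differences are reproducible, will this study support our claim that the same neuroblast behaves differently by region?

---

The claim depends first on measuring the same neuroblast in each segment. Eagle labels several lineages, Deadpan labels neuroblasts generally, and Engrailed only excludes posterior cells. The final choice therefore rests on row and column. Since the study expects the regions to differ, can I assume that their cell maps are identical?

Logic gets me as far as that doubt. The answer is a matter of anatomical observation, so far with limited confirmation. Besides the four classical Eagle-positive neuroblasts, the stage 12 thorax contains another, for which the name NB3-4 is proposed. It occupies row three, column three, with NB3-3 immediately lateral to it. The abdomen lacks this cell. Differences in volume or Cyclin E could thus reflect cell type alone, however carefully the intensities were corrected. Msh distinguishes the pair, being present in NB3-4 and absent from NB3-3.

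I would not base the marketing claim on this design, and I am reasonably sure of that. Stain for Msh as well, and measure the Msh-negative cell among the Eagle-positive, Engrailed-negative neuroblasts. Before committing forty embryos, hand-score a few to confirm that the thoracic pair is resolvable.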